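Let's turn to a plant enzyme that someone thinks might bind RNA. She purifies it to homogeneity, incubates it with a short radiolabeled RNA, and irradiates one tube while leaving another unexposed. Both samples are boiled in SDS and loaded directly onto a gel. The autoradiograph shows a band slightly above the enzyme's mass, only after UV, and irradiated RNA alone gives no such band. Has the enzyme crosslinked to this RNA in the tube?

Ordinarily we compare samples with and without UV, which can fool us when we measure protein at a Trizol interphase, because free protein's recovery rises too. There, you must pool isotope-labeled cells before extracting and demand an RNase-dependent shift.

Now look at what she did. She loaded the reactions directly, with no extraction to skew recovery, and her label is on the RNA, so free enzyme is invisible. Go ahead and compare the lanes as usual. Yes, the enzyme crosslinked to this RNA in vitro. Specificity and binding inside the plant are separate questions.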